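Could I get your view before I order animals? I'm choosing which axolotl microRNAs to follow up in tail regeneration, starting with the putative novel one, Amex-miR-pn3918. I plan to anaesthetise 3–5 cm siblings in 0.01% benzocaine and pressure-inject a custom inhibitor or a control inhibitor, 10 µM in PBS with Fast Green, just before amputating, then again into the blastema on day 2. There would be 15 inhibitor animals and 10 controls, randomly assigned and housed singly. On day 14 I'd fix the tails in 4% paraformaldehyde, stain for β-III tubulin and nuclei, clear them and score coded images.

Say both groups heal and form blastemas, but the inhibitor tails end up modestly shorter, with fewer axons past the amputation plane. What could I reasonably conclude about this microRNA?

Your control covers the injections and oligo chemistry, and randomisation and coded scoring limit bias. Could the inhibitor also be blocking another regeneration microRNA? These oligos act by base pairing, so that would need a close sequence match, usually a relative sharing the seed. Nothing you describe suggests one, and comparing the sequence against your microRNA list before ordering covers that. Other microRNAs shifting downstream of pn3918 would be part of its effect.

So, if the differences exceed animal-to-animal scatter, you could reasonably conclude that pn3918 probably contributes to tail outgrowth and, directly or indirectly, axon regrowth. Healing and blastema formation tolerate this level of inhibition. It would merit following up.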